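Imaging hepatitis B core protein is meant to reveal where its mutants accumulate in liver cancer cells. Viral polymerase is often supplied from a second plasmid. Generous amounts tend to hold core in the cytoplasm, possibly in packaging complexes, so nuclear mutants look more normal.

A leaf assay for the plant immune receptor RPS4 can also conceal defects. Some mutations that disable its isolated signaling domain look harmless when the whole receptor and its partner are overexpressed. Excess protein may compensate, although the intact complex might simply signal differently.

In both cases, a lavishly supplied component may erase the difference being sought.

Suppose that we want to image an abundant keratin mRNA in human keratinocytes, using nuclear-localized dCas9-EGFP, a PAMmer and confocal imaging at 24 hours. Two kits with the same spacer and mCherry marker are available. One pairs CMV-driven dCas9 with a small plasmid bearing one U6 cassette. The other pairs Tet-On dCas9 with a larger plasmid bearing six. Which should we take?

CMV-driven dCas9 corresponds to the plentiful polymerase or receptor, and the difference at risk is between targeted and control cells. With the first kit, unloaded protein may dominate both images, making a sound spacer seem useless. Unlike those cases, however, this one chiefly calls for more of a scarce partner.

Take the second kit. In U2OS cells, a single cassette with CMV-driven dCas9 can give no visible labeling, probably because guide runs short, whereas three to six complete cassettes progressively improve it. Start near 1 µg/mL doxycycline, 12 hours before transfection, and adjust until guide-free cytoplasm is dark. Because keratinocytes may differ, include one- and three-cassette versions and check that the cytoplasmic-to-nuclear ratio rises with copy number.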